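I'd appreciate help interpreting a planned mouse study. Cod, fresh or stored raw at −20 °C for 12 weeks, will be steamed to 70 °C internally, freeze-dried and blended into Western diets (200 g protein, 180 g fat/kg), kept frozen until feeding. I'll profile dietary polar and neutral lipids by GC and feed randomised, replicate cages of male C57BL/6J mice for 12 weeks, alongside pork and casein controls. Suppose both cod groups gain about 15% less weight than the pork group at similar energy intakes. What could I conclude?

It helps to start with the amounts. If cod supplies all the protein, each kilogram of diet needs roughly 1.1 kg of fillet, bringing about 7–10 g of lipid, including 2–3 g of EPA plus DHA. That is only about 5% of the dietary fat from cod, but a mouse eating 3 g daily still receives roughly 6–9 mg of these fatty acids, far more than pork provides.

Could steaming destroy them? Most would have to disappear to erase that contrast. Minutes of moist heating to 70 °C should cause only modest losses, and freezing the finished diets slows subsequent oxidation. Your GC measurements will also show what remains, so I would not expect this to undermine the study.

I would also consider whether freezing both diets makes the fresh and stored cod equivalent. In raw cod, lipolytic enzymes keep working at −20 °C, and twelve weeks can convert a substantial share of phospholipid into free fatty acids. However, your fresh cod is steamed and dried before storage, which largely inactivates those enzymes and removes the water they need. The contrast should therefore persist, with less polar lipid in the stored cod but broadly similar total EPA and DHA, provided your analysis recovers the free fatty acids.

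You could conclude that replacing pork with cod in this Western diet reduces weight gain by about 15% in these male mice, with less gain per unit of energy eaten, and that twelve weeks of raw frozen storage does not abolish the effect. If GC confirms substantial hydrolysis, the benefit does not require the full phospholipid content of fresh cod. The casein group will help show whether cod lowers gain or pork raises it. The result would not separate omega-3 effects from those of protein or taurine, or reduced absorption from greater energy expenditure.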